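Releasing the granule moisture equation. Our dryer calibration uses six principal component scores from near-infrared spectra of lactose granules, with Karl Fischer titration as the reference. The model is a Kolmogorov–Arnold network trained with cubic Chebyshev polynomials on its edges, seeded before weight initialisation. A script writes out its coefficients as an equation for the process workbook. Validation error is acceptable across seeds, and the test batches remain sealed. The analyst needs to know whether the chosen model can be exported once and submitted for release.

The edges are Chebyshev polynomials, so this network is already a formula. Repeated extractions are needed when B-spline edges are replaced by fitted elementary functions, because that search can end differently on identical runs. Writing out existing coefficients involves no such search, and one export is enough.

1. Export the chosen model at full precision, because rounding can shift its predictions.

2. Include the spectral preprocessing, component loadings and training ranges, since the coefficients apply only to inputs prepared the same way.

3. Scale scores to [−1, 1] with those ranges, clipping and flagging anything outside. Polynomials extrapolate poorly, and an unusual batch deserves inspection.

4. Compare workbook and network predictions on the validation batches to catch copying errors. They should agree almost exactly.

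5. Freeze the equation, then open the test batches and compare its predictions with the titrations. This order keeps the error estimate independent of model selection.

6. File the coefficients, seed, software version and test error for traceability, and release the equation if it meets the moisture specification.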